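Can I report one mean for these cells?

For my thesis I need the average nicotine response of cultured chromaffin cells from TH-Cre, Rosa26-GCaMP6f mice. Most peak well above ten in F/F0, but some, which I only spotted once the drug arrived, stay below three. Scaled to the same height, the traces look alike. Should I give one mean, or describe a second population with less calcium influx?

Cells you could hardly see at rest may just express little GCaMP6f, which happens with TH-Cre even using Rosa26. Dividing by F0 cannot correct for expression if that baseline is mostly autofluorescence, and normal trace shapes fit this explanation. Graph amplitude against background-subtracted baseline at equal settings. If the small responders are the faintest, report high and low basal fluorescence groups separately, with no pooled mean or influx claim. This interpretation has limited support, so check it with anti-GFP staining. Sox10-Cre may give you more uniform cultures next time.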